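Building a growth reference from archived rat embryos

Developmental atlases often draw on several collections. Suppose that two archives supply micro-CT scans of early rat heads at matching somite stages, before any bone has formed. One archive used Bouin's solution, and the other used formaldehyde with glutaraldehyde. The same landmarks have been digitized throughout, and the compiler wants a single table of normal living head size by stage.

Each collection must be converted to fresh size before the two are merged. Embryonic mouse heads indicate the stakes: expect a linear loss of a quarter or slightly more in Bouin's, against less than a tenth in formaldehyde–glutaraldehyde. A blanket 15% allowance would undercorrect one archive and overcorrect the other, leaving a gap that looks biological.

The conversion is fresh size = measured size / fraction retained. It applies directly to centroid size, which is linear. The mouse divisor for Bouin's, 0.735, is only a rough guide for rats, as its basis is narrow and laboratories do not all agree.

To obtain proper divisors, share new, somite-staged litters between the two protocols. Photograph each embryo under liquid in one orientation at dissection, after fixation and after scanning. The final mean centroid size divided by the fresh mean is that protocol's fraction.

Proportions require their own test, since even a nearly full-sized head may distort during scanning in air. After superimposition and stage adjustment, compare each embryo's Procrustes distance from its fresh form with the error from repeated positioning.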